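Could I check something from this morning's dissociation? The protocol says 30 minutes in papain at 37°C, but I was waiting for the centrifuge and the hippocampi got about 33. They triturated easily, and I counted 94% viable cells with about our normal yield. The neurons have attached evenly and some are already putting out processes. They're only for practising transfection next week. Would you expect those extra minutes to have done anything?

No, I wouldn't expect three extra minutes to have done anything. Papain is fairly gentle, and 33 minutes is within ordinary prep-to-prep variation. Overdigestion tends to show up as low yield, poor viability or poor attachment, and your cells have none of those.

Feed them on your normal schedule and go ahead with the transfection practice next week.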